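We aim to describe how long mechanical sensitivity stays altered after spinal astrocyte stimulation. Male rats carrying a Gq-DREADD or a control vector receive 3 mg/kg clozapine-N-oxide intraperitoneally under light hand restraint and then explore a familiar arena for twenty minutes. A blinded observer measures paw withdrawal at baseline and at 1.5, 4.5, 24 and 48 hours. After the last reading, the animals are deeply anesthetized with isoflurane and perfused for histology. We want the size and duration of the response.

Most people would begin by comparing the groups' changes from baseline over time, and that is the right analysis here. It would mislead if the rats were anesthetized as astrocyte activation began, because missing touch and movement appears to turn synaptic strengthening into weakening and can eliminate later hypersensitivity. These animals explore an arena throughout that period. Their isoflurane comes after the final measurement and cannot influence it, so no extra dosing arm or correction is needed.

We will subtract each rat's baseline from its later thresholds and fit a mixed model with vector, categorical time and their interaction, plus a random intercept for rat. At each time, we will report the mean DREADD change minus the mean control-vector change, with confidence intervals adjusted for the four comparisons. Negative values will indicate hypersensitivity.

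We expect an early fall and recovery by about two days. Recovery will be declared when the interval lies within a prespecified margin around zero. Receptor expression will be assessed blind to behavior, using exclusion criteria fixed in advance.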